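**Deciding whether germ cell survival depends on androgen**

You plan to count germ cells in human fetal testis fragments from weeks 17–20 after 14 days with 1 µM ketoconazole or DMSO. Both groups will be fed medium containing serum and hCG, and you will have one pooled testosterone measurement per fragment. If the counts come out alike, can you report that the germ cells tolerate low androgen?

**Check the hormone first.** Equal counts say nothing about low androgen unless testosterone dropped. For each fetus, divide mean treated testosterone by mean DMSO testosterone and subtract the result from one to obtain the fractional fall.

**Review the medium.** Ketoconazole reduces testosterone in these cultures without added hCG, though only by roughly a third at this age. With hCG throughout, there can be no clear reduction. That observation rests on little evidence and is not consistent across labs, so test it locally.

**Run a small pilot.** Give replicate fragments from at least three fetuses DMSO or drug, each in the presence and absence of hCG. Compare the percentage falls, keeping early and late medium separate to reveal any decline in controls.

**Adjust the culture.** Exclude hCG if it blunts the fall and controls keep producing without it. Keep it if the fall is comparable or clearer. If both media give weak suppression, try titrating ketoconazole while monitoring toxicity.

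**Limit the claim.** Unchanged counts may reflect a deficit too mild to matter. Report them alongside the measured fall, and draw no conclusion about androgen dependence if there was none.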